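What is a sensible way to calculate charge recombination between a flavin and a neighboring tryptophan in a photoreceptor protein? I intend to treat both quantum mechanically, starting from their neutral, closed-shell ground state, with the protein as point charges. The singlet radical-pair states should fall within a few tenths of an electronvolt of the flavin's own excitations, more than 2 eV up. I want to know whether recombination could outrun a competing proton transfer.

Find out first whether your answer depends on how you extract the coupling. The obvious route is two-state fragment charge difference (FCD), using just the ground state and one radical-pair state. But where charge-transfer states lie among local excitations in a donor–buckybowl complex, some recombination rates from that route are a thousand to ten thousand times those from multistate FCD. The large gap doesn't prevent it, and neither does clean charge-transfer character. Separation is much less sensitive, so checking only the forward step would miss it.

The picture is uneven across laboratories, and your protein may behave differently, so calculate its sensitivity directly.

Start with a single calculation covering the ground state, all low-lying flavin, tryptophan and radical-pair excitations, and a few spare states above them. Construct the matrix Q of tryptophan charge minus flavin charge, using state densities on the diagonal and transition densities elsewhere.

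Get each two-state coupling from |V| = |(E₂ − E₁)Q₁₂| / √[(Q₁₁ − Q₂₂)² + 4Q₁₂²].

Next, set the spare states aside and diagonalize Q over all the rest, making sure the ground state is in. Eigenvalues close to 0 identify the neutral block, and those close to ±2 identify charge-transfer blocks. With the eigenvectors as the columns of U, form H = UᵀEU, where E is the diagonal energy matrix. Diagonalize each block of H and apply those same rotations to the elements between blocks. Your multistate recombination couplings connect the radical-pair states to the lowest neutral state.

Finally, redo this with the spare states included to test its stability, and convert all three sets of couplings to rates.

If they agree, your two-state value will serve. If not, multistate FCD is a reasonable place to start, although using more states doesn't guarantee a better number. Report all three rates, and name a winner in the race with proton transfer only if all three pick the same one.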